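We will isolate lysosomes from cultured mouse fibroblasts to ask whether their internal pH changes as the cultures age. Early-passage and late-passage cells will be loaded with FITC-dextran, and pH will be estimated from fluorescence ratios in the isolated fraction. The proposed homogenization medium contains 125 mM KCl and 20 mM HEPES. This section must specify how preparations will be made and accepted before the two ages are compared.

The isolation medium will be chosen in a pilot. Acidic vesicles from Dictyostelium AX2 clump and lose acidity when isolated above approximately 25 mM monovalent ions, although outcomes differ among laboratories. That experience does not establish whether fibroblast lysosomes are vulnerable or safe. If they respond similarly, the proposed medium could shrink the gradient at both ages and conceal a real difference.

The alternative medium will contain 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. It yields mildly acidic vesicles from Dictyostelium and serves here as a candidate.

Three independent batches of labeled fibroblasts will be washed intact in phosphate-buffered saline, and each will be divided between the two media. Osmolarity, pH and handling time will be matched. After homogenization, lysosomes will be collected by rapid differential centrifugation at 4 °C.

Each fraction will be examined microscopically for aggregates, washed, and read without delay in the low-salt medium, with and without 1 mM ATP. A common assay medium lets us attribute any difference to isolation, although it will not reveal the mechanism. We will not assume that ATP can restore acidity lost during preparation. Every fraction will have a 2 µM nigericin control to collapse its gradient, and ratios will be converted to pH using separate high-potassium nigericin standards.

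The pilot outcomes will be clumping and internal pH, compared within each batch. If neither fraction is more acidic than its control, we will correct the loading, isolation or assay before proceeding. If the fractions are comparably dispersed and acidic, we will retain the KCl medium for isolation. If KCl consistently increases aggregation or pH, we will adopt the sucrose medium. We will then prepare both ages in the selected medium on an identical schedule and compare their pH, treating each independent culture as one replicate.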